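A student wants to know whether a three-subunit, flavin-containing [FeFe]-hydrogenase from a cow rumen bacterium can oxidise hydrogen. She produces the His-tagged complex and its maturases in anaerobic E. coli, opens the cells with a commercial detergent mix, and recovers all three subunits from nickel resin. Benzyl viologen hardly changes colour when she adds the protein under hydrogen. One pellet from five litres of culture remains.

**Has she shown that the enzyme is a poor catalyst?**

She has not. A complex can bind resin after losing nearly all its activity, and detergent extraction can cost well over nine-tenths of it. That warning rests on one enzyme, so she must check her own.

**What should she do with the remaining pellet?**

She should suspend it in 50 mL of nitrogen-saturated 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I. Next she should sonicate below 10 °C at about 20% amplitude, 5 seconds on and 5 off, for roughly 40 minutes overall. Flushing pellet, suspension and extract with argon can make a glovebox unnecessary. She should then clarify in sealed tubes and purify promptly.

**How should she judge the outcome?**

She should measure activity per milligram in extract and eluate against nitrogen controls. A large recovery implicates the earlier protocol, although detergent damage, oxidation and flavin loss all remain possible. Comparing buffers with and without fresh dithionite, if her resin tolerates it, will show whether that also helps.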